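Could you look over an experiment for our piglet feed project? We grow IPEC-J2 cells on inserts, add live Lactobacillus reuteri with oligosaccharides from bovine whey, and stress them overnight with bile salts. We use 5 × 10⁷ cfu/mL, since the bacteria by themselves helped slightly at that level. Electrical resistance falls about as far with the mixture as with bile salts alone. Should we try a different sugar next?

Retitrate the bacteria first. Lactobacilli multiply overnight, and synergy with oligosaccharides can peak near 10⁵ cfu/mL yet disappear above 10⁷, so a dose chosen with bacteria alone can mislead.

Run tenfold steps from 10³ to 10⁸ under bile stress, with and without sugar, including sugar-only and bile-only wells. Choose the inoculum where the mixture's resistance gain over bile alone most exceeds both separate gains added together.

Don't choose by unstressed resistance or pH. Overdosed monolayers can look normal, and protective cultures can reach pH 5. Your system's optimum is unestablished, so confirm it independently.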